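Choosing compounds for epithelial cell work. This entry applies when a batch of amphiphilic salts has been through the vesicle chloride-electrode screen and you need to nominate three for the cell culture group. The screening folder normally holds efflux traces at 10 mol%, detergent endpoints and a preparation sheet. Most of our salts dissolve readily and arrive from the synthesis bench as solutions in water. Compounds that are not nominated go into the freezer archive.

1. Hold back any aqueous negative from the archive. A salt that self-associates may look inactive from water and still carry chloride when delivered from DMSO.

2. Rescreen the candidates from 5 mM stocks in neat DMSO, pipetted straight into stirred vesicles. Predilution in buffer would bring back aqueous delivery.

3. Begin with 100 µL in 5 mL of 1 mM lipid, then increase the volume, because modest transporters may need well above this 10 mol%. Keep the stock concentration fixed, since it can affect aggregation.

4. Match each volume with a DMSO blank, and stop when the solvent causes leakage, which mimics transport.

5. Rank by the Hill-fitted dose for 50% efflux at 270 seconds. Record stock solvent and concentration, since potency may depend on both.

6. Before nominating, compare the leaders from DMSO, water, 95:5 water/ethanol and the intended cell formulation, using one dose and vesicle batch. Findings vary between labs, and water/ethanol can match DMSO in a pH-gradient assay. Nobody knows why the outcomes differ, so rely on your own comparison.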